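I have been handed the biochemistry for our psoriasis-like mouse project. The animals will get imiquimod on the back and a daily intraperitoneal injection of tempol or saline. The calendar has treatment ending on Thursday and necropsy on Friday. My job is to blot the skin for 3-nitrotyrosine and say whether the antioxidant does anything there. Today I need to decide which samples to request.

My first instinct is to ask for spare skin from Friday's necropsy, as though nitration kept a tally of the week's damage. But tempol's suppression of that signal, present at half an hour, is gone a day later. I could get matching lanes from mice that really benefited.

So what I must request is one more injection on Friday, 30 minutes before each mouse is euthanized. Saline animals need theirs too, with the same delay since the cream. Caliper readings come first. I will space the injections to suit my dissection speed and snap-freeze each piece straight away. If the extra dose threatens anyone's readout, I need my own cohort.

I will lyse in 2% SDS with protease inhibitors, run about 50 µg and normalize entire lanes to GAPDH. Inflamed saline controls must read above healthy skin before I judge the drug.

The half-hour figure rests on little evidence and may not be the peak. Keeping some tempol and saline mice for a 24-hour harvest would let me check the rebound myself.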